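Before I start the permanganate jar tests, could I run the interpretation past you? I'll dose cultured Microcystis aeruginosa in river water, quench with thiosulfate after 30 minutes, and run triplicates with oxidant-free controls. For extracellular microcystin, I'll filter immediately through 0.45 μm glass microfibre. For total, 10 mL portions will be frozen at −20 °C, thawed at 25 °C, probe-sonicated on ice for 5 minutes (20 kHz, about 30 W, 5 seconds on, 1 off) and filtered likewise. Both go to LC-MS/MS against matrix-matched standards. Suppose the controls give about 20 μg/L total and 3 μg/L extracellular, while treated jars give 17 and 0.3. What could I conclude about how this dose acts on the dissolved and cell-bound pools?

Let me start with the mass balance. Cell-bound toxin is total minus extracellular, so the controls hold about 17 μg/L in cells and the treated jars about 16.7. Those are effectively the same. The dissolved pool falls by 2.7 μg/L, which accounts for essentially all of the 3 μg/L fall in total.

Since the cell-bound figure depends on your extraction, I do wonder whether freezing, sonication or filtration could lose toxin. But microcystins are very stable cyclic peptides, freezing and thawing is a routine way to release them, and a few minutes of pulsed sonication at 30 W on ice should destroy very little. Glass fibre retains little dissolved microcystin, and the permanganate is quenched before you open the cells. Both sets of jars also get the same processing. Even a shared loss of, say, 10% would raise both corrected totals by about 2 μg/L and leave the pattern intact, so I'm comfortable with the method.

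Could the cells have leaked, with permanganate destroying the toxin as it emerged? Low extracellular values alone would allow that, but substantial leakage would have depleted the cell-bound pool, and you still recover nearly all of it. A small release could hide within the scatter of your triplicates, because a 5% error on these totals is about 1 μg/L. For the same reason, the direct change from 3 to 0.3 is your firmest measure of removal.

The chemistry fits too, since permanganate readily attacks the double bonds of dissolved microcystin, while a modest exposure can leave cells largely intact.

I would conclude that over 30 minutes this dose removes about 90% of the dissolved microcystin, with little or no release or destruction of the cell-bound pool. Total toxin falls by only about 15%, and nearly everything remaining is still in the cells.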